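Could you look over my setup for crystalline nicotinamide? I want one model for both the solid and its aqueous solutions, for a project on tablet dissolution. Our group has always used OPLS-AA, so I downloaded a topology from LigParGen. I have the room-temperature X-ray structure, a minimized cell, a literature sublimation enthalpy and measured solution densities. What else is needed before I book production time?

First find out whether your crystal survives dynamics. LigParGen calculates charges for each molecule, whereas tabulated OPLS-AA assigns them by atom type, so you effectively have a different force field. For urea, its much stronger charges appear to turn the crystal into a dense amorphous solid, although the minimized cell and cohesive energy look acceptable. That evidence covers one compound, and nicotinamide may be fine.

1. Compare both charge sets, watching for much larger differences between hydrogen-bonding atoms.
2. Run each model for at least 10 ns at 300 K and 1 bar, using about 5 × 5 × 5 cells with independently scaled axes.
3. Inspect the packing. Disordered molecules that neither translate nor rotate indicate an amorphous solid.
4. Only if order persists, calculate E(crystal)/N − E(isolated molecule) from mean potential energies for N molecules, and compare its magnitude with your sublimation enthalpy.
5. Repeat hotter and from another polymorph to expose trapping.
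6. With one water model, check density, radial distribution functions and diffusion from dilute through supersaturated solutions. Dense, sluggish solutions suggest overbinding.

Book time for a model that passes in both phases.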